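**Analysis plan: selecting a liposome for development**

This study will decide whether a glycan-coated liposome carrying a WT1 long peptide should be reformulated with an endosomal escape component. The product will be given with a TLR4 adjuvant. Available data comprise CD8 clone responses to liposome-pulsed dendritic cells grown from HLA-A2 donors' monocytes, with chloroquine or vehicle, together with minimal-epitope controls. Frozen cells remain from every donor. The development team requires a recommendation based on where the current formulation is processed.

**Status of existing data.** Any reduction with chloroquine will initially be labelled drug sensitivity. The compound can diminish surface HLA-A2 without weakening responses to abundant epitope, so the existing controls cannot establish endosomal processing.

**Conditions.** Thawed cells will receive vehicle, chloroquine (25 µM), epoxomicin (0.25 µM), MG132 (10 µM) or cathepsin S inhibitor (5 µM) for 30 minutes before and throughout three hours of loading. Every treatment will be run with and without LPS (100 ng/ml), introduced with the liposomes. Cells will not be matured overnight, because this can remove most DC-SIGN.

**Primary eligibility check.** Surface HLA-A2 and viability will be measured at matching dose, duration and activation state. Retention will be calculated per donor as background-corrected HLA-A2 fluorescence under drug divided by that under vehicle. A treatment that lowers retention or viability beyond replicate variation will be excluded from route assignment. Where HLA-A2 is reduced or unmeasured, we will state that processing and MHC-I availability cannot be separated, even if all donors agree. Replacement drugs will face the same check.

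**Supporting check.** Drug and vehicle will also be compared at an epitope dose titrated to match the liposome response.

**Endpoints.** Coculture will begin immediately after washout. CD107a/b will be scored at 45 minutes to limit recovery from reversible inhibitors. Overnight interferon-γ will capture adjuvant effects that may appear later.

**Decision rule.** Each activation state will receive its own assignment, and the LPS condition will govern development because TLR4 stimulation can introduce proteasome dependence. Inhibition by both epoxomicin and MG132, confirmed by TAP blockade, will indicate existing cytosolic access and lower the priority of reformulation. Cathepsin S dependence without proteasome dependence will favour testing an escape component. Other patterns will defer the decision.

**Uncertainty.** Evidence for both the HLA-A2 loss and the route change is narrow. Neither will be assumed for these liposomes, and no numerical correction for HLA-A2 loss will be attempted.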